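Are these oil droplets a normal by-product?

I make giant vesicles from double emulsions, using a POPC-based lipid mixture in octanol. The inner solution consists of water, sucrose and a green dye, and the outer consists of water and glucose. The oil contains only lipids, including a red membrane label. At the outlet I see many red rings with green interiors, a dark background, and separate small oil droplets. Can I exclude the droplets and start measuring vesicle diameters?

Yes, go ahead. Free oil can also signal bursting, which is a concern when 5% poloxamer 188 is used without glycerol. Labs differ on whether that happens, so users of that recipe should check dye retention and try 0.1% w/v if vesicles rupture. Your solutions contain no poloxamer, however, and numerous filled rings on a dark background indicate survival. The droplets are simply octanol shed during membrane formation. Exclude them, measure the filled vesicles that have no oil cap, and confirm dye retention in each batch as usual.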